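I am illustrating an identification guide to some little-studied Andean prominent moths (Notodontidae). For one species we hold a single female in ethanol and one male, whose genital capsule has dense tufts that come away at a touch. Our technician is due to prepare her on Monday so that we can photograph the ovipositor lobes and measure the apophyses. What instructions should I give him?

Have him inspect and photograph her terminalia while they remain retracted, straight after maceration and ahead of any brushing or flushing. In Mimallonidae, pouches next to the ovipositor lobes can contain setae apparently shed by males, and extending the segments can spill most of them. Support is limited even there, and your species may differ, but those fragile tufts and your lack of a spare female justify the precaution.

He should first image the male's loose setae, then switch to fresh tools and a clean dish of dilute ethanol for her. Ask for publication-quality dorsal and ventral stacks under fluid, with notes on the location and filling of any pouches.

Next he can coax the soft segments rearward with a brush, transferring whatever comes out to microvials marked with the animal's side. Repeating the views will show whether anything was lost. Recovered setae should be checked against both moths' for size and shape, and the pouch lining checked for sockets.

If he finds no pouches or lodged material, ordinary preparation can follow. Otherwise, he should clean around any sacs on the apophyses before measuring, and archive her with the contents in glycerol.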